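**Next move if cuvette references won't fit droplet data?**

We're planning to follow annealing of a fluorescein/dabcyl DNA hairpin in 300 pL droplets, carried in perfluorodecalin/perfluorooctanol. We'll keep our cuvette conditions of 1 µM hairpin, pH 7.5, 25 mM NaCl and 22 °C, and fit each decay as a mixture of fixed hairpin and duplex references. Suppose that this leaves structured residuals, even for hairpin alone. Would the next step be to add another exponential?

**Best answer**

Hold off on that. You would have changed the sample's surroundings while assuming that its signature stayed fixed. When that assumption fails, a more flexible model absorbs the difference and makes it look like a new species.

Hairpin alone has no partner to react with, so its misfit can't be an annealing intermediate. It probably reflects the oil–water interface, and an extra exponential could turn that into a fictitious reaction step, whether the decay had sped up or slowed down.

Try more salt first. Low salt distorts the decay of a labelled hairpin in these droplets, and higher salt removes the distortion. A cuvette titration can miss this completely. Go to 150 mM NaCl in every aqueous stream, in 25 mM Tris, pH 7.5, with 0.2 mM MgCl2. Remeasure hairpin and duplex in both formats, looking for a shared fit with reduced chi-squared below about 1.1. If disagreement persists, titrate higher. If that also fails, try a better-passivating surfactant and repeat the comparison.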